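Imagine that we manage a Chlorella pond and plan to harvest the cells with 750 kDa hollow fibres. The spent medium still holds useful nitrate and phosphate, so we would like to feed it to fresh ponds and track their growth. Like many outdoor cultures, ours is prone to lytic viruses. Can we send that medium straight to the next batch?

You will be tempted to say yes, since the viruses look far too big to get through. Consider what happens with the oyster herpesvirus OsHV-1. A 750 kDa module holds back about 95% of the genomes in homogenate, and the remainder still kills susceptible young oysters when injected. Twentyfold removal is just 1.3 logs. Start with millions and you keep something like a hundred thousand.

Our algal viruses and our fibres may give quite another figure, so let us work out how to measure it.

First, choose a candidate process. I would begin with 750 kDa followed by 500 kDa. Oyster material treated that way has no more than a trace of viral DNA and no longer kills. Notice that the second membrane receives an already depleted feed, so this doesn't tell us how it would cope alone.

Second, take pond culture at its most heavily infected and run it, undiluted, through a bench version. About 10 ml is a starting point if the rig is small enough.

Third, bring the fractions back to the starting volume and measure the virus in feed, retentate and permeate by qPCR. Multiply the permeate concentration by the volume you would recycle. That is the dose a new pond receives.

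Fourth, ask whether it infects. For oysters you would inject animals. Here, add permeate to susceptible Chlorella at the intended reuse ratio, alongside flasks given feed or fresh medium. Follow growth and lysis, and test surviving cultures by qPCR. The feed must infect and the fresh-medium flasks must stay healthy for the result to count.

Were we merely collecting virus to identify it, we would pick whichever membrane recovered it well. But this liquid is going onto living cells, so it stays in the holding tank until it passes the flask test.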